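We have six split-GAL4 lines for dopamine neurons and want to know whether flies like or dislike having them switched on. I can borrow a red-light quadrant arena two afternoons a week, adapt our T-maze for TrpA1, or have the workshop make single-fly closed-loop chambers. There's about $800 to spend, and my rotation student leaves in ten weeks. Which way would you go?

I'd borrow the quadrant arena and use CsChrimson. It measures preference directly, already works, and two afternoons a week should cover six lines. Spend the money on retinal, stocks and food.

Set crosses now, including an empty split-GAL4 control and, ideally, a line with known valence. Rear them in darkness on 0.2 mM retinal, move adults to 0.4 mM, and test at three to seven days old. Use about 20 flies per group, with 30 seconds of light, a dark pause, then 30 seconds in the opposite quadrants. Keep hunger consistent, since it changes dopamine-driven behaviour.

Allow three weeks for flies and an intensity pilot, four for testing, and three for repeats and analysis. Sixteen groups an afternoon gives you sixteen per genotype, with every genotype run each day. Reset the crosses weekly. Test each line's preference against the empty split's. Those controls can be attracted to red light, and if yours are, a line scoring zero may be driving avoidance.

Dopamine neurons can reinforce learning without producing much immediate preference, so try pairing an odour with light before calling a line neutral. The TrpA1 T-maze is a reasonable fallback for that experiment, training at about 31°C, but heat avoidance complicates direct preference tests. Closed-loop chambers are better for studying individual flies or self-stimulation, though building and debugging them could swallow the whole rotation.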